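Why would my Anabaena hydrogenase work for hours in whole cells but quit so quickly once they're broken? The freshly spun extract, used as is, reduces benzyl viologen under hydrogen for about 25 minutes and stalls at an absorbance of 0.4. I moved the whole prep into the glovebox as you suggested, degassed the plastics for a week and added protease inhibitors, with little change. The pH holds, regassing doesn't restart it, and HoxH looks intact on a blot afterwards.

My best bet is that the enzyme is still working, and something in the extract is reoxidizing the viologen as fast as it forms. An untreated supernatant contains metabolites and leftover medium, along with reductases that readily take electrons from the dye. Nitrate is a prime suspect if you grow in ordinary BG-11. I'd wash the cells twice in nitrate-free buffer and pass the extract through an anaerobic G-25 column. For a PD-10, load 2.5 mL and elute with 3.5 mL.

Then add fresh reduced glutathione to 2.5 mM. Cells keep the bidirectional enzyme in millimolar glutathione, which probably helps it stay reduced and active, and without a thiol even desalted extract can fade in a glovebox. Avoid old stocks, since the oxidized form inhibits. The benefit isn't certain for Anabaena, so compare untreated, desalted and desalted plus glutathione portions, with a glutathione-only blank.

To check for reoxidation, reduce some dye to an absorbance near 0.8 with a little dithionite, leaving no excess, and add untreated extract, desalted extract or buffer. Use sealed cuvettes flushed with argon, since glovebox gas often contains hydrogen. Bleaching that disappears after desalting points to a small electron acceptor. Keep everything dark between readings, because surviving thylakoids can make oxygen even inside a glovebox.

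The next possibility is real inactivation, either from an inhibitor forming during the assay or from the fragile Hox complex deteriorating once diluted. An intact HoxH band wouldn't reveal either. Desalt a stalled reaction and reassay it in fresh mix, allowing for dilution. If activity returns, the problem was in the solution. If it doesn't, even after a couple of hours with glutathione, assay some extract held for 25 minutes at the same dilution and temperature without dye. Loss there calls for concentrated storage, 10% glycerol and 1 mg/mL BSA in the assay, while loss only with dye calls for less viologen or another acceptor.

Also make sure you have 1 to 2 mM dye and pure hydrogen at pH 7.5 to 8. A little dithionite should turn a stalled cuvette much darker, and if it doesn't, you've run out of usable dye.

If the stall persists, spin out the membranes at 100,000 g for an hour and try an ammonium sulfate cut. Meanwhile, hydrogen evolution by GC with 5 mM methyl viologen and 10 mM dithionite measures activity without relying on color accumulating.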